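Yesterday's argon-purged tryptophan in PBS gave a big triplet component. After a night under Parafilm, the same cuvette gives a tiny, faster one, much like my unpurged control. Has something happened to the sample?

Almost certainly oxygen has leaked back in. Parafilm is permeable to it, and a night is long enough to bring a cuvette close to air saturation. Oxygen quenches the tryptophan triplet, making the component both smaller and faster, just like your unpurged control.

Purge the same cuvette again for 15 to 20 minutes with gently bubbling, water-saturated argon and measure immediately at yesterday's settings. If the large, slow component returns, the sample is fine.

If it recovers only partly, purge a fresh solution the same way. A good signal there points to photoproducts from yesterday's UV exposure, so use a new aliquot each session. Extra absorbance above about 310 nm in the old sample would support that. If the fresh solution also gives a weak signal, check the gas line for leaks and replace any silicone tubing, which lets oxygen through readily.

For future runs, use a screw-cap cuvette with a butyl septum, purging through a long needle with a short one as a vent. Remove the vent just before the inlet, or keep argon flowing over the headspace while measuring. Plan on purging each day. If a sample must stay oxygen-free overnight, use a cuvette with a high-vacuum stopcock and store it in the dark. Repeating your first measurement at the end of each session makes a sensitive leak check.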